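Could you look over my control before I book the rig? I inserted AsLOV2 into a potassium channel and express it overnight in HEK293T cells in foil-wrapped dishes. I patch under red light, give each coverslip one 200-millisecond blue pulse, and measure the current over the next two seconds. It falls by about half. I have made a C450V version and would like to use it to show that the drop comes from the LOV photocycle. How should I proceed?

Your cells see only 200 milliseconds of blue light, and the current reports channel activity immediately. The overnight step is just expression in darkness.

That matters because the concern about C450V arises when cells are illuminated for hours while a product such as a reporter accumulates. The mutant can then keep a response of tenfold or more, possibly through flavin photoreduction, and Q513L becomes the better first choice. You have neither prolonged exposure nor an accumulating output, so go ahead with C450V.

1. Prepare cells expressing the parent switch, C450V and the channel without AsLOV2, along with untransfected cells. Keep them all wrapped until recording.
2. Measure the light intensity at the sample, and use the same pulse, voltage protocol and temperature throughout. Interleave the constructs on each recording day.
3. Record a stable baseline, deliver the pulse, and average the current over a window chosen in advance. Keep using a fresh coverslip for each pulse.
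4. Subtract leak and the endogenous current estimated from untransfected cells. For each cell, calculate the fractional drop as 1 − (current after the pulse/current before it).
5. Make a few sham recordings with the shutter closed to measure rundown.
6. Confirm that C450V carries a baseline current density similar to the parent's, because a channel that never reaches the membrane would also appear unresponsive.
7. Compare the fractional drops across several independent transfections.

If the parent responds while C450V and the insert-free channel look like the sham recordings, you can attribute the drop to the cysteine-dependent photocycle. A similar drop in the insert-free channel would point to heating or another effect of the lamp.

Experience with these mutants differs between labs and constructs, so let the C450V recordings confirm that it is silent under your pulse. If they do, you have no reason to clone anything else.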